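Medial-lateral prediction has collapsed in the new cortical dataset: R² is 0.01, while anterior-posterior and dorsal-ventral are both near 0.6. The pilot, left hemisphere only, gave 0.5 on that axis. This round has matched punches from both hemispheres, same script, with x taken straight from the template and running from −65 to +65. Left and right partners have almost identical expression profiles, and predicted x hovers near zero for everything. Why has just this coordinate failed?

Your x is signed, but expression is essentially mirror symmetric. Punches at −40 and +40 look the same, so the model's best guess for both is their average, zero. In the pilot, signed x was equivalent to distance from the midline, and the other two axes still work because partners share those coordinates.

Refit with the absolute value of x, after confirming that the template midline is at zero. I'd expect R² to return to somewhere near the pilot's 0.5. Keep each left and right pair in the same cross-validation fold, or hold out whole donors, because near-identical partners otherwise leak information. That could also be flattering your two values of 0.6.

For a quick confirmation, run the existing script on each hemisphere separately:

- If both recover, symmetry explains the collapse. Training on one side and testing on the other with absolute x, in different donors, then shows how well the gradient transfers.
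- If they stay poor, compare the medial-lateral coverage with the pilot's and plot the punches on the template to catch coordinate errors.

If laterality itself interests you, test it separately using paired left-minus-right differences, expecting small effects. A more flexible model won't recover side from profiles that don't differ. In the paper, call the recovered axis "distance from the midline".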